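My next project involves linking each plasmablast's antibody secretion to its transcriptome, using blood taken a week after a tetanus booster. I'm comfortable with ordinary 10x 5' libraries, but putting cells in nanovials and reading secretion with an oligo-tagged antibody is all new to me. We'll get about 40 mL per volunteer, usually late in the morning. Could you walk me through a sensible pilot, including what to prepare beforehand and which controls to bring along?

I'd rehearse by flow cytometry, then sequence one fresh day 7 donor, following the SEC-seq method. Beforehand, titrate your anti-IgG detection reagents on nanovials given purified IgG. Use TotalSeq-C tags for 5' chemistry, order Feature Barcode reagents and book an afternoon sort.

The day before, coat 35 µm biotinylated nanovials with streptavidin, then biotinylated anti-CD27 and anti-IgG, starting around 20 µg/mL per antibody. Capture and detection antibodies must not compete.

Expect 40 to 80 million PBMCs, with plasmablasts often below 1%. Process immediately, since they survive storage poorly, and enrich with a negative selection kit that retains plasmablasts. Wash and chill the cells, then add unconjugated anti-IgG at about 25 µg/mL to block stray IgG, which can label neighboring nanovials even during cold loading. Without washing, load about one cell per nanovial for an hour on ice. Strain and rinse away free cells and blocker, which would compete for real signal, then dilute and rotate for 30 minutes at 37°C. Longer risks saturation. Stain cold with tagged anti-IgG, a viability dye, CD19 and CD38, and wash thoroughly.

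Sort live, CD38-bright, occupied nanovials through a 100 or 130 µm nozzle. Load them intact, and promptly because they settle, aiming for a few thousand cells. Confirm chip compatibility beforehand, then prepare expression, V(D)J and barcode libraries.

Bring cell-free, no-capture, IgG-spiked and kept-on-ice controls, plus a tagged isotype. Rehearse with and without blocker to check that it dims IgG signal on IgM and IgA cells while preserving bright secretors. Sequence some free plasmablasts to check loading bias and provide a backup. This measures total IgG, so add barcoded tetanus toxoid if you also want specificity.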